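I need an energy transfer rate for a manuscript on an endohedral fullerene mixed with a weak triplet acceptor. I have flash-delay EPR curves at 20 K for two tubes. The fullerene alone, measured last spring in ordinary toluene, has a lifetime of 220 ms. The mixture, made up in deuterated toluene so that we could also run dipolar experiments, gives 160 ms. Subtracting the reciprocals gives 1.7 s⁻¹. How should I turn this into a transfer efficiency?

First measure the fullerene alone in deuterated toluene. Your subtraction assumes that the acceptor is the only thing changing the decay, but solvent deuteration can itself lengthen the lifetime, even for a cage without hydrogen. The matrix can account for around 1 s⁻¹, which is comparable to your whole answer.

If the proper reference were a third longer, near 290 ms, the transfer rate would be about 2.8 s⁻¹ and the efficiency would move from 27% to 45%. That increase is too poorly established to use as a correction, so obtain your own value.

Match the mixture's degassing, freezing and temperature, since oxygen and glass quality can also affect decay. Run at 0.5 Hz with delays out to at least 1.6 s. Fit the late, thermalized signal, checking that spin polarization relaxes much sooner and that 0.25 Hz gives the same result.

Then calculate k = 1/τ_mixture − 1/τ_reference and E = 1 − τ_mixture/τ_reference. State the solvent and its isotopic composition beside both lifetimes in the manuscript.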